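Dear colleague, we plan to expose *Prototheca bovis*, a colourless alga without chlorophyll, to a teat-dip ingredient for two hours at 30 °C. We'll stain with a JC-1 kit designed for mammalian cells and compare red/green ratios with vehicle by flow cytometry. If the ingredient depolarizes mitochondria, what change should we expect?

With algae most people would worry about chlorophyll glowing in the red, but yours have none. I'm more concerned that you are taking an indicator's meaning from one kind of cell to another. An indirect signal depends on how the cell handles the probe as well as on the quantity of interest, so its interpretation may not survive the move.

Here you would expect a fall, and might mistake a rise for better-energized mitochondria. Yet in the related *P. wickerhamii*, the depolarizing agent CCCP can raise the JC-1 ratio. The evidence is thin and the cause unknown, so for your species this is only a suspicion.

To settle it, stain vehicle, treated cells and several CCCP concentrations together. Subtract dye-free backgrounds and divide each ratio by the vehicle's. If CCCP comes out clearly below 1, provisionally use the usual reading, and confirm with another probe that passes its own uncoupler control. If it is near or above 1, report any treatment shift as a possible mitochondrial perturbation of unknown direction.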